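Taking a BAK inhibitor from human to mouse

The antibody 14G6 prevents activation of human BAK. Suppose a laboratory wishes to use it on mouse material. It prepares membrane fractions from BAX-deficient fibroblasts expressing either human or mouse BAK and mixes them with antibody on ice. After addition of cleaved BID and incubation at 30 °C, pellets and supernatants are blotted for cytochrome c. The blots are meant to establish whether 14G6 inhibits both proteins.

This design can miss real inhibition. Mouse BAK binds 14G6 roughly ten times more slowly than human BAK does, so much of it can remain free on ice. Once BID is present, activation can destroy the epitope and release cytochrome c irreversibly. The delay may reflect a loop that must move aside, though this remains a hypothesis based on one antibody.

The essential step is to warm antibody and membranes together before adding BID. Start with 5 µg of antibody per 50 µL for 30 minutes at 30 °C, keeping matched samples of both species on ice. Because heat can activate BAK, include warmed samples lacking BID, with and without antibody. Check by native gel shift that binding and protection improve together.

If protection is partial, lengthen the pre-incubation until binding plateaus, then add more antibody. Time cannot push occupancy beyond C/(C + KD), where C is the concentration of antibody sites, assumed to be in excess, and KD is the dissociation constant. State the pre-incubation temperature with any claim about species reactivity.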